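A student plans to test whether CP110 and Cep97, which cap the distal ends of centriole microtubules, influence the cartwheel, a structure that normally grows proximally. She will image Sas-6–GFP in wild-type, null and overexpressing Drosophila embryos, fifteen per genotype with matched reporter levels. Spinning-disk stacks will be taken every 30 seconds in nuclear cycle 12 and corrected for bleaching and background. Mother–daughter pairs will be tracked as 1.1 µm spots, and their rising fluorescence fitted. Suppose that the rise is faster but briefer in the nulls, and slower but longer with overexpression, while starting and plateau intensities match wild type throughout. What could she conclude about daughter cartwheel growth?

Sas-6 is the main building block of the cartwheel, so the amount of Sas-6–GFP incorporated serves as a measure of cartwheel size. A 1.1 µm spot contains both mother and daughter. In these embryos the mother's cartwheel is already built and contributes an essentially steady baseline, so the rise reports growth of the daughter. The slope gives the growth rate, the duration gives the growth period, and the plateau minus the starting value gives the total added.

Could removing the cap let Sas-6–GFP enter distal ends and inflate the signal? Extra incorporation on top of normal growth should raise the plateau, and mothers that had accumulated extra Sas-6 should start brighter. Neither happens. To hide in these data, addition to mothers would have to be offset almost exactly by reduced daughter growth and then disappear before the next round. It also would not explain the slower, longer rise with overexpression, since wild-type ends are already capped. A change in daughter growth kinetics accounts for both genotypes much more simply. Any addition at the daughter's own distal end would still be daughter growth, although these images cannot resolve which end receives subunits.

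She can therefore conclude that CP110 and Cep97 levels influence the rate and duration of daughter cartwheel growth. Without the proteins, the cartwheel grows faster for a shorter time, and with excess protein it grows more slowly for longer. Matched reporter levels and the bleaching and background corrections make these comparisons meaningful.

In each case, the changes in rate and period compensate, so the daughter incorporates the same total amount of Sas-6 and reaches approximately normal cartwheel size. This is consistent with homeostatic size control, in which the two proteins help set the pace of assembly but are not required to set the cartwheel's final size.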